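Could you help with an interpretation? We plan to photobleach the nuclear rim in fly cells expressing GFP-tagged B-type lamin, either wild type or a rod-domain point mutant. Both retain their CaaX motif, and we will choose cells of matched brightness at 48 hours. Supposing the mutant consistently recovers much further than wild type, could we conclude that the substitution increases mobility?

Overexpression is the usual objection, but your brightness matching answers it.

I paused because two things can hold this protein still, and you are disturbing only one. A surviving mechanism can preserve an outcome and make the damaged one seem irrelevant. Mouse nerves lacking two lidocaine-sensing channels, for instance, still release a peptide at high doses through another route. Here, the farnesyl anchor added at CaaX can restrain a poorly assembled lamin, making it resemble wild type.

That error conceals differences, however, and you are supposing a clear one. The anchor may shrink your effect, but the effect you see stands.

Nonfarnesylatable versions of both proteins are needed before declaring that a residue has no effect, which isn't your claim. Go ahead with your two constructs, compare mobile fractions rim against rim, and report increased mobility of the farnesylated mutant.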